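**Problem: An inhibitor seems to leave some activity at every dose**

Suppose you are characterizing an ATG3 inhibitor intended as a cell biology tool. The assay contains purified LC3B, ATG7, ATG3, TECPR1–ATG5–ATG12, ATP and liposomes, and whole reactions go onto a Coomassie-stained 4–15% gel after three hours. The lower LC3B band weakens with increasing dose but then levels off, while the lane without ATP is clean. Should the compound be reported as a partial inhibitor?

**Possible cause:** The remaining band may not be lipidated. In this system, ATG7 and ATP produce a soluble LC3B form that runs with LC3B-II. It doesn't need ATG3, so it can persist even when that enzyme is fully blocked. Omitting ATP eliminates both forms and cannot distinguish them.

**Check:** Run complete, no-ATG3 and no-ATP reactions for three hours on your usual gel. Look for a band at the LC3B-II position that is present without ATG3 but absent without ATP.

**Remedy if it appears:**

1. Repeat the dose series with both controls, and pellet the liposomes before adding detergent or sample buffer, for example at 68,000 rpm for 15 minutes in a TLA100.1 rotor.
2. Take off all the supernatant, bring both fractions to the same volume in sample buffer and load equal volumes.
3. Calculate 100 × fast pellet band / all LC3B bands in both fractions, then subtract the no-ATG3 percentage.

Replot the curve, and report partial inhibition only if the corrected values still level off above zero.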